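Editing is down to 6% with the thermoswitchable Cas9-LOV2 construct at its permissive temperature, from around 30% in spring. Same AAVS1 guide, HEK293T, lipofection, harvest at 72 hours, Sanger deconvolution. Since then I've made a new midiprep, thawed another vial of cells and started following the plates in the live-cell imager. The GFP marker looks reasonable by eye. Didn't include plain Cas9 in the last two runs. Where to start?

Start with the imager. Split one transfection between it and a foil-wrapped plate in your spring incubator, with plain Cas9 in both. The likeliest causes, in order, are:

1. The imager is switching Cas9 off. A degree or two can matter for a thermoswitch, and GFP excitation also drives LOV2. Even C450A can switch under hours of blue light, though whether imaging pulses are enough is uncertain. If only the incubator restores editing, probe the temperature in a well of medium and keep editing plates dark in the incubator. An extra wrapped plate in the imager separates heat from light.

2. Delivery or the midiprep is worse. GFP by eye can hide a large drop, so measure it by flow at 48 hours and include spring DNA if any remains. If the old prep wins, sequence the whole plasmid and re-prep it endotoxin-free.

3. The new cells are underperforming. Suspect this if plain Cas9 is also low in both places. Test for mycoplasma, and transfect at 70 to 80% confluence, at least three passages after thawing.

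Sequence a spring sample and an untransfected control alongside, since 6% is near the noise floor for Sanger deconvolution. If the fusion stays low everywhere while plain Cas9 works, check the incubator's actual temperature and restart from the spring plasmid stock.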